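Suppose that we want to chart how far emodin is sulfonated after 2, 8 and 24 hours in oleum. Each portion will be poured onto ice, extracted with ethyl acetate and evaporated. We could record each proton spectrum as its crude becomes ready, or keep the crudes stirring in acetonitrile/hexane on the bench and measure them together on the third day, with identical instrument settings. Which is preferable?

The second option leaves unpurified samples waiting for analysis. Whatever can still react will use that interval, so the original components are undercounted. Eggs refrigerated for weeks lose much of their metronidazole residue, by an unknown route, and can test negative although the drug was once there.

Here the perishable components are di- and trisulfonated emodin, presumably hydrolysed by carried-over acid and water. A single late session would suggest, wrongly, that oleum never takes emodin beyond one substitution.

In acetonitrile/hexane at room temperature, both disappear within about three hours, leaving essentially one monosulfonic acid. That provides selectivity after the reaction in a preparation, but erases what this experiment seeks. Choose the first option. Keep every workup equally brief, note the time from quench to spectrum, and treat even these ratios as snapshots. Divide each resolved integral by its proton count before calculating fractions. Only afterwards should the leftovers be stirred for three hours and purified as the monosulfonic acid.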